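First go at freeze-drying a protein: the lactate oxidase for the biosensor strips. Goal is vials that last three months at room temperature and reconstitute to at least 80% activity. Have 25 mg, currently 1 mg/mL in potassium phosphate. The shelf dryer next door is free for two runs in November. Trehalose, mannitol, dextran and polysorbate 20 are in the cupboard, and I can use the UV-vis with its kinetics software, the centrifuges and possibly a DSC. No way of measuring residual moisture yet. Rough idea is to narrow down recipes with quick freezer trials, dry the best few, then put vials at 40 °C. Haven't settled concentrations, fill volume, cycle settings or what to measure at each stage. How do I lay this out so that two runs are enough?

Use run one to choose recipes and run two to confirm. Freezer trials miss drying damage, so spend just 2 mg on them. Score them by activity and protein left after spinning, against unfrozen enzyme, since a flat turbidity trace can simply mean that aggregates have stopped growing.

Allow 10 mg per run, filling 0.5 mL at 0.2 mg/mL in 10 mM potassium phosphate, pH 7. Compare 5% trehalose (my bet), 4% trehalose with 1% dextran, and 4% mannitol with 1% trehalose, each with and without 0.01% polysorbate.

Freeze at −45 °C, anneal two hours at −20 °C for mannitol, and refreeze. Dry at −30 °C and 100 mTorr until product reaches shelf temperature (roughly 24 to 36 hours), then ramp at 0.2 °C/min to 25 °C for eight hours. Stopper under dry nitrogen or vacuum.

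Assay activity in triplicate before drying, afterwards and after two weeks at 40 °C. A low DSC glass transition suggests moisture, so lengthen final drying if needed. Repeat the best two, keeping room-temperature vials for the three-month proof.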